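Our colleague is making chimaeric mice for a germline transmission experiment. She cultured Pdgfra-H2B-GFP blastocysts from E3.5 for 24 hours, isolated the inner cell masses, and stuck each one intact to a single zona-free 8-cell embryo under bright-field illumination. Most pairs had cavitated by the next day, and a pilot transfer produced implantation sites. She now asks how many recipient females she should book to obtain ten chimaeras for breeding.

Turn each inner cell mass so that its GFP-positive primitive endoderm touches the host blastomeres, and base the booking on births from pairs made that way. Do this under fluorescence in M2 with phytohaemagglutinin, before the two adhere. At this age the endoderm forms a layer, and if it faces outward it stays on the surface in place of trophectoderm. Such embryos cavitate and implant but fail before term, so her pilot cannot predict litter sizes. Even with correct orientation, provisionally allow three or four transferred embryos per birth.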